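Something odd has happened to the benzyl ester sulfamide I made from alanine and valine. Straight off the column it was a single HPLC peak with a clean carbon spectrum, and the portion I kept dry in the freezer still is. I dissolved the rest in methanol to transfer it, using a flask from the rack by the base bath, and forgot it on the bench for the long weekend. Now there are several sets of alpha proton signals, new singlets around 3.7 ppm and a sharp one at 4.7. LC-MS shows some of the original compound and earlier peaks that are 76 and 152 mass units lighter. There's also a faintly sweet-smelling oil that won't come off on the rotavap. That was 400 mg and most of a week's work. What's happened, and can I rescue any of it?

Your benzyl esters have transesterified with the methanol, almost certainly catalysed by base bath residue in the flask. Each swap of benzyl for methyl loses 76, so you have the original diester, the mixed esters and the dimethyl ester. The singlets near 3.7 ppm are methyl esters, while the 4.7 singlet and sweet oil are benzyl alcohol. The sulfamide link has survived in those products, so much of the material should be recoverable.

Stop the reaction first. Dissolve everything in ethyl acetate, wash with cold dilute citric acid and then brine, dry and evaporate. Run a column with an ethyl acetate and hexane gradient to recover the dibenzyl ester and collect the methyl esters. Benzyl alcohol may run close, so check fractions by NMR or HPLC.

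The remaining question is stereochemistry, because base can also epimerise these compounds. Four esters already explain several sets of alpha signals, so don't assume the worst. Compare the recovered diester with your freezer sample by HPLC and carbon NMR, and look for extra peaks at the dimethyl ester's mass. The two mixed esters share a mass, so a pair of peaks there is expected.

If you were heading for the diacid, pool the esters and hydrolyse with LiOH in THF and water at 0 °C, testing a little first for epimerisation. If you need the benzyl esters, try 20 mg with excess benzyl alcohol and catalytic titanium isopropoxide in hot toluene, removing the methanol as it forms. Watch for cyclisation to the sulfahydantoin. I'd avoid benzyl bromide and base, which can alkylate the sulfamide nitrogens. If the trial is messy or there is much epimer, remaking it will be quicker, and the freezer portion can keep you going meanwhile.

For future transfers, use ethyl acetate or dichloromethane and evaporate the same day. Rinse anything from the base bath with dilute acid and then plenty of water before drying.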